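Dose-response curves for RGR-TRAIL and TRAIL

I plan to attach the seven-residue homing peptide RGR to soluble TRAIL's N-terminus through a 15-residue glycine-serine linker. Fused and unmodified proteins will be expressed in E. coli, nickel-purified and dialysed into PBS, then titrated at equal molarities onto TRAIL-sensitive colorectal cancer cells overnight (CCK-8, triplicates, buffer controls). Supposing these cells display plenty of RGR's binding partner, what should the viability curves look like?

Soluble TRAIL is a trimer that triggers apoptosis by clustering the death receptors DR4 and DR5, and it signals more effectively when held on a surface. Its N-terminus lies away from the receptor-binding sites, so a short peptide on a flexible 15-residue linker should leave that activity intact. Each fused trimer carries three RGR peptides, which can anchor it to the cell, raising its local concentration and encouraging receptor clustering. CCK-8 then reports the metabolic activity of the surviving cells.

Both proteins should therefore give falling sigmoidal curves against log concentration, starting near 100% of the buffer control. With plenty of binding partner present, the RGR-TRAIL curve should lie to the left, with a lower IC50. The gap will be clearest at low to intermediate doses, where tethering helps most. At high doses, the curves should approach similar low plateaus because these cells already respond to TRAIL, although the fusion may finish somewhat lower. The size of the shift depends on RGR's affinity and must come from your fitted IC50 ratio.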